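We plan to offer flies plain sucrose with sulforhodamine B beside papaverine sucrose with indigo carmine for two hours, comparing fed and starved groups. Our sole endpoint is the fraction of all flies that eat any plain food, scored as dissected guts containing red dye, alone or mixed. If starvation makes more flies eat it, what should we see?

One of your labels is mixed with an active compound, and a compound that masks a label can fake a biological change. Signals can shift upward too: gut organoids from microbially colonized animals can look poor at exporting dye, possibly just because they activate more of it.

Papaverine does make indigo carmine less visible over time, which is why it belongs in red food whenever preference or total participation is measured. To mislead you, though, the loss must move flies into or out of your count. A purple gut turning red still counts, a blue gut turning blank still doesn't, and your denominator includes everyone.

Expect a larger red-containing fraction after starvation. Run it as planned, dividing red plus purple flies by all flies on each plate.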